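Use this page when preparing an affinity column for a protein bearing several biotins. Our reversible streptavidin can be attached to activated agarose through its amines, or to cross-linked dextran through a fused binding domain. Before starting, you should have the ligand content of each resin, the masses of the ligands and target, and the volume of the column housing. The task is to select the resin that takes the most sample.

1. Write both ligand densities in nmol of tetramer per ml, since fused domains add weight without adding pockets.
2. Rank by density × targets per tetramer, starting with 1.0 for amine coupling and 1.5 for the fusion. Orientation alone misleads, because a saturated fusion resin can carry so little ligand that it captures only about half as much.
3. Multiply by target kDa ÷ 1,000 to obtain mg/ml, which sets the load.
4. Verify by overloading, as the per-tetramer values are tentative and sparse coupling can reverse the order.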